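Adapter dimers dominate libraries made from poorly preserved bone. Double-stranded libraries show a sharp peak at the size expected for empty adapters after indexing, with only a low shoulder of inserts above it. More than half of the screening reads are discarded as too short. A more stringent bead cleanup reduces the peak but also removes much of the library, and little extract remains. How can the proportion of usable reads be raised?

The best option is to size select the existing indexed libraries on a gel, which uses no more extract. Beads cannot cleanly separate empty adapters from molecules only 30 to 50 bp longer.

1. Check the discarded reads first. Inserts of zero to a few bases indicate dimers, while a spread from 10 to 30 bases indicates very degraded DNA, for which cleanup will help less. Also check endogenous content and complexity, since size selection cannot add unique molecules.
2. If indexing reached plateau, run one reconditioning cycle on diluted product with fresh reagents. This resolves heteroduplexes, which carry dimer strands into the larger fraction.
3. Run half of each library on a 3% Pippin cassette, or use 3 to 4% agarose or native polyacrylamide. Collect from about 25 bp above the dimer peak to about 150 bp above it. Libraries with unique dual indexes can be pooled first to reduce losses.
4. Check the trace and quantify by qPCR. Reamplify only if necessary, for about four to six cycles, because residual dimers amplify preferentially. Aim for no visible dimer peak, as they also cluster efficiently, then screen again.

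For new libraries, the likeliest cause to fix is too much adapter for very little template. Test fivefold and tenfold dilutions on an expendable extract of similar quality, with a blank, and choose the lowest concentration that maintains the yield of inserts. Set indexing cycles by qPCR to stop before plateau. If a good control extract also gives mostly dimers, suspect degraded adapters or failing end repair and replace those reagents.

If the rescued libraries have too few unique molecules, put the remaining extract into a single-stranded preparation, such as ssDNA2.0 or the Santa Cruz Reaction, with adapters matched to input. These recover short, nicked molecules much better. Where complexity is adequate but endogenous content is low, hybridisation capture is the better investment and removes most dimers as well.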